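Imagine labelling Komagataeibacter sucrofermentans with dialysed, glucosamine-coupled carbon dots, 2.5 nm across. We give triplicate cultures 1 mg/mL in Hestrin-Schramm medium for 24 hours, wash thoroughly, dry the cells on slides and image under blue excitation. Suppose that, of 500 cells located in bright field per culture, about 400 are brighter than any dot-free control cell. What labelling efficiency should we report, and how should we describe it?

Because we located the cells in bright field, our denominator includes dark cells as well as bright ones, and 400 out of 500 gives 80%. The dot-free controls set a strict threshold, so autofluorescence can account for very few of those positives.

Could uneven washing have produced the differences in brightness? Cells washed together in suspension experience essentially the same rinses, and stripping dots from a cell cannot lift it above the threshold. Variable loss would matter if we were converting brightness into uptake rates, but we are counting cells that remain labelled after washing, so any loss is already part of what we mean by efficiency. These images do not separate surface-bound dots from internal ones, and either counts as a label.

We therefore report a labelling efficiency of about 80%, with the mean and standard deviation of the three cultures. We describe it as the proportion of washed cells showing cell-associated fluorescence above the brightest dot-free control after 24 hours at 1 mg/mL.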